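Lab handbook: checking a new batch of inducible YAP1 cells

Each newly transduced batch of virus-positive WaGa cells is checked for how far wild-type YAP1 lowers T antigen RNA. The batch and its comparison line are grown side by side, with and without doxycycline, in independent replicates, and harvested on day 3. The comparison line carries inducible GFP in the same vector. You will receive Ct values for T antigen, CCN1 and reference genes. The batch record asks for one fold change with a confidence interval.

1. Confirm what the comparison line expresses. Repression can be exaggerated when the baseline is a TEAD-binding mutant such as S94A, which may itself raise T antigen. Here the baseline is GFP, so the ordinary two-line comparison is correct.

2. Normalize each Ct to the reference genes, because RNA input varies between samples.

3. Check that CCN1 rises in the induced YAP1 cells. This shows that the batch makes active protein.

4. Calculate log2(induced/uninduced) for T antigen in each line, which is −ΔΔCt when amplification is efficient. Using each line's own untreated culture removes differences in starting expression.

5. Subtract the GFP value from the YAP1 value within each replicate. This accounts for doxycycline and for induction itself.

6. Average the differences and calculate a two-sided confidence interval on the log scale, where errors are more symmetric. Raise 2 to the mean and to each limit to obtain fold changes.

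7. Enter the result as it stands, expecting roughly half the control level. The record asks only how much YAP1 lowers the transcript, so no further line or correction is needed.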